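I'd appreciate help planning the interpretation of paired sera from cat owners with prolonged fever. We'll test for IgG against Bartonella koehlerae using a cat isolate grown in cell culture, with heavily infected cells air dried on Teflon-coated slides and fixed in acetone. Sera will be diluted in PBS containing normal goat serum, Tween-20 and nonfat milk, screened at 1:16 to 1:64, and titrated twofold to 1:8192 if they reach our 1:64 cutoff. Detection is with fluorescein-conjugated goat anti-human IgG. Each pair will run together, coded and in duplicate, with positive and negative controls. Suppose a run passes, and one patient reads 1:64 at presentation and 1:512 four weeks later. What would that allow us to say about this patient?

The titre starts with the patient's circulating IgG, of which only the fraction recognising something in the well survives washing. Acetone exposes host-cell material as well as bacteria, so ordinary IgG could stick to either, and the conjugate would report it just the same. Goat serum, milk and Tween suppress that binding, and the negative control shows whether they have worked. Some patient-specific background could contribute at 1:64, but explaining 1:512 would take roughly eight times more sticky IgG in the same person within a month, which is unlikely. The reader should still score distinct bacterial fluorescence, and an uninfected-cell well would resolve any doubtful cellular staining.

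The retained IgG tells you which epitopes it recognises, but not which organism induced it. Whole B. koehlerae shares many antigens with B. henselae, a common exposure for cat owners, and that overlap could supply the entire rise. Cross-reaction from Coxiella or Chlamydia is less likely, although Q fever is worth testing for in prolonged fever.

Finally, fluorescence becomes an endpoint judged by eye, usually to within about one twofold step. Your change is three steps, and any antigen lost during fixation or antibody lost during washing should affect both sera similarly in the same run.

You could therefore report a significant, eightfold rise in IgG reactive with B. koehlerae, exceeding the usual fourfold criterion and supporting recent or active Bartonella infection. Call it a rising titre rather than seroconversion, since the first serum already met your cutoff. It makes Bartonella a credible cause of the fever, without showing that bacteria are still present. Parallel B. henselae and B. quintana titres may suggest the species, but naming it securely would need PCR with sequencing or an isolate.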